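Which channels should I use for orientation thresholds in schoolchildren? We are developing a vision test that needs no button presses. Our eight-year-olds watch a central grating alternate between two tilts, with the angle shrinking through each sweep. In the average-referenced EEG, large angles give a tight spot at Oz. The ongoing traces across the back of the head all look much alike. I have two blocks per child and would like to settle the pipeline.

The telling detail is that your posterior traces look alike while the response occupies one tight spot. The neighbors of Oz carry much of its noise and comparatively little of its signal, which makes them a useful reference. Averaging over the entire cap barely touches that regional background and can bring in fidgeting artifacts from elsewhere.

After repairing bad electrodes, compute R = (Oz + O1 + O2 + POz + Iz) / 5 at every sample and take R away from all channels. At Oz, this approximates a Laplacian. Expect fewer microvolts, and judge the outcome by z, the response amplitude minus the mean of surrounding frequency bins, divided by their standard deviation. Higher z-scores can make orientation thresholds steadier.

For each child, keep the one channel with the greatest mean z across the larger-angle half of the sweep. Averaging the cluster's waveforms would give you a flat line.

The benefit is not established in children, so run your existing reference alongside and compare z-scores, missing thresholds and ICC(3,1) between blocks.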